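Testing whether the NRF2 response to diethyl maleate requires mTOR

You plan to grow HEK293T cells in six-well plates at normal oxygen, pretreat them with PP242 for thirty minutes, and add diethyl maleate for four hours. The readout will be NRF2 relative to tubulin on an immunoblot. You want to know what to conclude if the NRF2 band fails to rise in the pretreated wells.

Treatments that inhibit mTOR disagree in HEK293T cells: PP242 blocks drug-induced NRF2 accumulation, but Torin1, rapamycin and serum plus amino acid withdrawal do not. A missing band therefore cannot establish an mTOR requirement. Another PP242 target is the likelier explanation, with fuller mTORC1 inhibition still possible. Laboratories report differing outcomes, so run all four treatments and vehicle yourself, with and without diethyl maleate. Verify that Torin1, starting at 250 nM, suppresses phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 at least as strongly as PP242. Attribute the block to PP242 unless Torin1 and a genetic test reproduce it.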